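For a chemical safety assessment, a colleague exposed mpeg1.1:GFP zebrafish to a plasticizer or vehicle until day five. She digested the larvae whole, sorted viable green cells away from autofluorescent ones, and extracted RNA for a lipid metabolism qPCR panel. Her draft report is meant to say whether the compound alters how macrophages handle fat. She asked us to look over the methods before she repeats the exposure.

Most people would first rerun the sorted cells to confirm that they are green. That check overstates purity, because neutrophils, metaphocytes, NK-like cells and dendritic-like cells also transcribe *mpeg1.1*. A compound that changes their abundance could appear to regulate macrophage metabolism. For the repeat, she should require a second macrophage label, such as red *mfap4*. Its specificity cannot be assumed, so she should confirm depletion of *mpx*, *cldnh*, *eomesa* and *flt3* relative to total GFP cells and count leftover contaminants by in situ hybridization. Meanwhile, her report should say "mpeg1.1-positive cells."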